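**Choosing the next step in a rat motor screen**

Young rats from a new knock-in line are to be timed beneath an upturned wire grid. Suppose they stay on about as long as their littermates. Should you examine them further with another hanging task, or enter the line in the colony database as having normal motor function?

Examine them further. Grid time misses a large deficit in Atp1a3 +/D801Y mice on C57BL/6NCrl, which fall early from a 3 mm rod. For rats, treat that as a possibility to check. Film the grid test and score movement, hind paw hooking and tail wrapping. Test the same rats on a thin rod suited to their size, over padding, with rest and balanced order. Time the falls, counting arrival at an end post as success. If mutants drop sooner, enter "motor deficit" and use a grip meter to investigate weakness.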